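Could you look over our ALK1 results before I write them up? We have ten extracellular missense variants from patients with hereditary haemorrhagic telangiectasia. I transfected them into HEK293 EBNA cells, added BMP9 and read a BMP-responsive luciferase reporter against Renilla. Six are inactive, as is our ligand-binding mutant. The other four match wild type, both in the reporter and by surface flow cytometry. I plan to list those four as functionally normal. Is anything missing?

Those four need testing in other cells first. A line used for protein production can make a faulty receptor look healthy in both of your assays, possibly through more forgiving folding. Your binding mutant should fail anywhere, so it cannot expose this.

1. Retest in endothelial cells and an unrelated non-production line, keeping constructs, readout and timing identical.
2. Include wild type, empty vector, benign variants, the binding mutant and ideally a mild folding or glycosylation mutant. Accept no normal calls from a host in which that last control passes.
3. Serum-starve, include unstimulated wells and titrate DNA below saturation. Check that wild type signals clearly above the endogenous background.
4. From Renilla-corrected values, calculate (variant − empty vector)/(wild type − empty vector), with cutoffs from each host's benign and pathogenic controls. Repeat the flow cytometry in each.
5. Report two passes as normal, two failures as damaging, and anything else as host-dependent or indeterminate.

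How often masking happens is unknown, and the folding explanation is untested. If hosts disagree, compare surface-to-total receptor ratios and glycan maturation.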